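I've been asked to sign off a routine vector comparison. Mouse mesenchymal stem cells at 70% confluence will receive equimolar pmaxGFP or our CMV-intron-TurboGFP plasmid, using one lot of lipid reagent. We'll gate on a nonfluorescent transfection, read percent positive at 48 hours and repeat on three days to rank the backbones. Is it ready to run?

The handling is well matched, but the arms differ in the thing being detected as well as the thing being ranked. Any trait that travels with a group and moves its score will be credited to the group's label. I remember this from gene networks, where disease genes seem specially wired partly because they belong to functions that are wired unusually anyway.

What travels with each backbone here is its GFP. A cell only counts once it outshines its own background, so the brighter reporter should collect more positives from the same delivery. I wouldn't guess it from their kinship, but exchanging pmaxGFP's protein for nonaggregating TurboGFP lowers both brightness and the positive fraction. The evidence is limited, and the role of aggregation is unproven. Still, this plan would tilt toward the kit backbone on all three days.

It needs one cloning step first. I'll ask for our exact TurboGFP insert, with its translation start context, in the pmax backbone as an extra equimolar arm. Dividing that arm's percentage and intensity by pmaxGFP's from the same day will give the reporter effect. Dividing our vector's values by the new arm's will give the backbone comparison we want.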